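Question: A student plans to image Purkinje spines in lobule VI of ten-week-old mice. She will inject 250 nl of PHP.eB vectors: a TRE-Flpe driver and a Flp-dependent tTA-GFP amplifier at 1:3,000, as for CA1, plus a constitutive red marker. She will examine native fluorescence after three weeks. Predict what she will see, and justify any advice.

Model answer: One setting is being expected to serve two different targets. Where a response has a threshold, a weaker responder can look exactly like a nonresponder. Yeast with partly restored wall chitin illustrate this: on rich medium, they resist a dye dose that inhibits strongly restored strains, and so seem to have regained nothing.

Here the test dose is the driver, whose leaky Flpe must trigger positive feedback. Purkinje cells cross that threshold less readily, probably through differences in genome copies, promoter activity or leakiness. She should expect red cells but few or no green ones, and might wrongly decide that the amplifier cannot work there.

Purkinje cells need about 1:30, which is 30–300 times the hippocampal driver dose. With equal titres, she should mix 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl twofold-diluted marker. Roughly a tenth of infected Purkinje cells should label, although the evidence is thin. She should therefore also try 1:10 and 1:100, altering only the driver, because diluting everything reduces activation nonlinearly.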